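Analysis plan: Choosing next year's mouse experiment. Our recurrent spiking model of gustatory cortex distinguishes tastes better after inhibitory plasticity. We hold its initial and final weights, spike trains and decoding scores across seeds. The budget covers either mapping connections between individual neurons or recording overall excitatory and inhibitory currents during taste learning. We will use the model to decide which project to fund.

The decision will rest on a never-trained control, since shuffling can destabilize a network and falsely favor mapping. We will redraw weights from the initial distribution, scale inhibition to the trained excitation/inhibition balance, freeze the weights, and verify comparable firing statistics. After refitting readouts, we will calculate (trained − matched) / (trained − initial) from held-out accuracies across seeds. If this stays near zero, even for harder taste discriminations, we will fund the current recordings. If the trained network keeps a clear advantage, we will fund connection mapping.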